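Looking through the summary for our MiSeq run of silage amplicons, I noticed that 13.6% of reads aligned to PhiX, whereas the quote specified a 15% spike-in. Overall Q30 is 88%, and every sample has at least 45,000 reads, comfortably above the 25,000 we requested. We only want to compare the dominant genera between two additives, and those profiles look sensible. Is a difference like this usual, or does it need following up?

That difference is entirely usual and needs no follow-up. The 15% spike-in is a target, and the aligned percentage shifts with small differences in library quantification, pipetting and clustering efficiency.

PhiX is there mainly to provide the base diversity that amplicons lack, and a Q30 of 88% indicates that it did its job. With at least 45,000 reads per sample, you have plenty for comparing dominant genera.

Go ahead with the additive comparison, plotting relative abundances for each replicate silo so you can see how consistent any differences are. For your methods, simply report a nominal 15% PhiX spike-in with 13.6% observed.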